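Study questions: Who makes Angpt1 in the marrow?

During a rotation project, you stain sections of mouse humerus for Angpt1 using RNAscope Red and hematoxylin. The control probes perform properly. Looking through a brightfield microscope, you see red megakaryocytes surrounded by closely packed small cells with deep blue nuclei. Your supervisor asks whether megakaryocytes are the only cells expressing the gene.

1. Can this view answer your supervisor's question?

No. Strong expressers stand out, but dense, dark nuclei can conceal dots in smaller cells, so you would probably count too few positives.

2. What should you do next?

Image the same fields through a TRITC/Cy3 filter, because the red stain itself fluoresces. Identify cells in brightfield and count their dots in fluorescence.

3. When may you record a cell as "not detected"?

Do so only when its fluorescence falls below a threshold set from the identically imaged negative control, with RNA preservation confirmed.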